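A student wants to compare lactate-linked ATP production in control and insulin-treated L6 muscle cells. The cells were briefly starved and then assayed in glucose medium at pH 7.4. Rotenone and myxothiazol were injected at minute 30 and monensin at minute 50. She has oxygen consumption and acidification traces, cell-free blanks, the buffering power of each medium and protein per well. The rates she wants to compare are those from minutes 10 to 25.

**Question 1. Does she need to allow for the acidification that sugar-free cells can show in this assay?**

She does not. That concern arises when maximum glycolytic capacity is read after respiratory inhibitors and monensin. Under those conditions, cells without sugar can give an apparent glycolytic rate that survives the standard corrections, and identically treated sugar-free wells are needed to gauge it. Her window closes five minutes before the first drug goes in. A floor that appears after the injections does not apply to earlier readings, and subtracting it would bias her rates downward. The ordinary calculation is appropriate.

**Question 2. How does she get from the traces to ATP?**

She first subtracts the cell-free background and averages each well's readings over minutes 10 to 25. She divides acidification, in mpH/min, by buffering power, in mpH/pmol H⁺, to obtain total proton production.

Next she finds mitochondrial oxygen consumption by taking the oxygen rate in her window and subtracting the rate left after rotenone and myxothiazol. For glucose at pH 7.4, she can then use this relation:

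Glycolytic proton production = total proton production − 0.95 × mitochondrial oxygen consumption.

Finally, she counts one ATP per glycolytic proton and divides by protein, giving pmol ATP/min/µg. She compares insulin with control within each independent experiment and summarizes the differences across experiments.

**Question 3. Which correction matters most here, and what can she claim?**

The respiratory correction deserves the most care. Her cells were still respiring during the window, so their CO₂ contributed acid, and a change in raw acidification could reflect either pathway. Once that contribution is removed, she can report lactate-linked ATP production at the cells' own level of demand. The conversion is validated for glucose, and its assumption of negligible growth is reasonable over so short a measurement.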